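When does a negative result mean "never"? In certain mutant mice, the signal that triggers embryo implantation fails on the normal day but works a day later, because the uterus is slow to become receptive. Testing only on the normal day makes rescue seem impossible.

In lab-grown retina, molecules that alter RNA splicing can look ineffective after the few days that suffice for flat cultures, then gain effect for weeks, possibly because they enter slowly and persist. In each case, a borrowed schedule disguises delay as incapacity.

**Exercise.**

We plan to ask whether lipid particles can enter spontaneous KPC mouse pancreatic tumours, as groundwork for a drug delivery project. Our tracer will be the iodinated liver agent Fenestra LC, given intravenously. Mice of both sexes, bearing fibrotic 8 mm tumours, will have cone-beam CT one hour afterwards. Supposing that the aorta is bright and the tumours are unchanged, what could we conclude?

**Solution.** A claim about eventual capacity is resting on a single time point, chosen to suit a fast compartment. Anything slower will register as a failure. The aorta stands for the flat culture and the tumour for the retina, so we could conclude only that early delivery is poor. Declaring the tumour impenetrable might wrongly end the project.

In fact, limited evidence shows that Fenestra LC collects in these tumours by an unknown mechanism, reaching liver brightness in patches at 24 hours. Unlike the implantation signal, the dose need not be postponed, only the observation. Scan again the next day, then image the excised tumour beside liver and spleen as positive references and kidney as a low one. Base any conclusion about this tracer's entry on those later images.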